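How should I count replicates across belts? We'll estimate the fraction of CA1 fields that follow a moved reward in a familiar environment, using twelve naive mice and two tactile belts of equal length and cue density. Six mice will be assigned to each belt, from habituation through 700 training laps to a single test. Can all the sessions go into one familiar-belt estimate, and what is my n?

Best answer. Combining environments under one label can hide differences in what subjects learned beforehand. In this field, a mouse's second belt can stay dominated by goal-referenced cells after as much training as its first, so mixing the two can inflate the estimate. Results vary among labs, and people who transfer mice should test for it after matched laps.

That effect needs one animal to experience belts in succession, however. Yours stay on their assigned belt from habituation onward, so all twelve sessions are first-environment measurements.

Go ahead and combine them, with n equal to twelve mice. Among cells with reliable fields before and after the move, calculate each mouse's goal-referenced, space-referenced and intermediate fractions. Report their means and confidence intervals across animals, with belt as an ordinary blocking factor.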